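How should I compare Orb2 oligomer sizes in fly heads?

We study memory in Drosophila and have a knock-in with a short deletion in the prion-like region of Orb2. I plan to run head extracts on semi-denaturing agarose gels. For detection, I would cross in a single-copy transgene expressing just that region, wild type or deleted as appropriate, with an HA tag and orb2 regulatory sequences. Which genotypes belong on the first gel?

Begin with wild-type and knock-in flies that carry no transgene. Detect Orb2 with an antibody recognizing a region outside the deletion, and check that protein levels match. Those lanes tell you what the mutation does.

Your proposed reporter could join the assemblies and change them. With yeast Sup35, a tagged prion-domain fragment can abolish a mutant's size shift even when it shares the mutation and is expressed from one copy under the native promoter. That evidence is limited to one deletion in one yeast background and prion variant, so it gives you a reason to test Orb2 without predicting the outcome.

If you need HA for later work, tag full-length Orb2 of each genotype. Run those extracts next to the untagged ones, and adopt the constructs only if they retain the direction and approximate extent of any difference. Being full length does not excuse them from this check.

Should only the fragment lines give a usable signal, report matching smears as no detectable difference with the fragment present. The deletion's own effect would remain unresolved.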